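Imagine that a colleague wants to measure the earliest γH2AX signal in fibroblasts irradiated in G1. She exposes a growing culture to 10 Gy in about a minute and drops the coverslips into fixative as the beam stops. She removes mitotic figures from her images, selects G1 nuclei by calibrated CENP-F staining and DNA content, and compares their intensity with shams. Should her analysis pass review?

Her phase assignment holds. A marker becomes misleading when cells have time to divide between exposure and fixation, as growing fibroblasts can during a 2 h recovery. Daughters then bring their parents' damage into G1, and a parallel culture with mitosis blocked is needed to sort out its origin.

She fixes immediately after a brief exposure and excludes cells caught dividing, so her G1 nuclei were in G1 under the beam. An added mitotic block would contribute nothing. Approve the analysis, and have her report the increase over sham as the early G1 signal.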